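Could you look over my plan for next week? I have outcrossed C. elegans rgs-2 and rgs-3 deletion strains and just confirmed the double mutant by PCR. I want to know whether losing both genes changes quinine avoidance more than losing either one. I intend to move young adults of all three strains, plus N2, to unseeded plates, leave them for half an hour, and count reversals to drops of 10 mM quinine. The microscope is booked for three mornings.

Replace the half-hour wait with tests at 10, 30, 45 and 60 minutes off food, including N2 every time. These mutants pass from poor avoidance to hypersensitivity, the singles at around 30 minutes and the double at roughly 45 to 60. Your plan could catch the double before its switch and make it seem simply insensitive.

Use separate worms for each wait, staggering transfers so that scoring stays brief. Test buffer, 1 mM quinine to expose hypersensitivity, and 10 mM to expose response failure. Put the drop ahead of a forward-moving worm and count reversals within four seconds of contact. Collect at least 40 worms per condition over your three mornings, which resolves differences of only about 20 percentage points.

N2 also responds less as it goes without food, so subtract its responding fraction from each mutant's at the same dose and time. Plot the differences, test for a genotype-by-time interaction, and extend any series still rising. The timings rest on limited evidence, so let your own complete curves decide how the double compares.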